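A yeast biologist naturally assumes that less cleavage of a tagged membrane protein means less membrane sent for recycling. Yet DTT, which induces recycling of the endoplasmic reticulum, probably also slows the enzymes that cut the tag. Cargo can arrive at its destination and go uncounted.

A pharmacologist may equally assume that the import inhibitor importazole merely relocates a protein. When that protein comes from a transfected plasmid, its overall abundance can drop, possibly because expression needs import too. Nuclear loss then exaggerates the defect. Both assumptions can fail, apparently because the intervention touches something on which the measurement depends.

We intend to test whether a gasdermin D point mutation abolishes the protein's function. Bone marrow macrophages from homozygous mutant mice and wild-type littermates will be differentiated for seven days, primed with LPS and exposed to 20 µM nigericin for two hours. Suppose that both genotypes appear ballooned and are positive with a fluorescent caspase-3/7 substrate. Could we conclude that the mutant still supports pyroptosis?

The inference holds only if the stimulus cannot produce the sign in some other way. Ballooning is our equivalent of the cleaved tag or nuclear band, and nigericin, like DTT and importazole, may influence it directly. Even macrophages lacking gasdermin D can swell under nigericin while their apoptotic caspases are active, probably because the ionophore disturbs osmotic balance. An inactive mutant could therefore be declared functional. The substrate cannot decide the matter, since apoptotic and pyroptotic cells both turn positive.

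The swelling is not found consistently across laboratories, so check it with a full knockout. Test all three genotypes with 5 mM ATP, alongside an NLRP3-inhibited control. Add the substrate and 0.1 µg/mL propidium iodide two hours earlier, and image every few minutes from stimulation. Use wild-type cells to define simultaneous onset. A functional mutant should swell with both signals together, whereas an inactive one should shrink and fragment, with caspase signal leading by roughly an hour across the population.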